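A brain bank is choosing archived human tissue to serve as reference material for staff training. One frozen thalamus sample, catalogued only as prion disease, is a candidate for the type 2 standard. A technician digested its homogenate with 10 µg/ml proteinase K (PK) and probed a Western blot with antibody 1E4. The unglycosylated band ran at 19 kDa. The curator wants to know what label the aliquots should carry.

The right procedure follows from how a band forms. PK trims PrP^Sc to a resistant core, whose unglycosylated form runs at 21 kDa for type 1 and 19 kDa for type 2. If trimming were the whole story, too little enzyme could only leave longer fragments.

However, a band's intensity depends on both how much fragment survives and how well the antibody detects it. Suppose 1E4 strongly favors a short, weakly resistant fragment. That fragment would dominate until more enzyme destroyed it. This explanation is unproven, but it fits the behavior: at 5–10 µg/ml, type 1 can show 19 kDa, with 21 kDa dominating only above 25 µg/ml. Mostly PK-sensitive abnormal PrP can also give 19 kDa. The thalamus is therefore untyped, however sharp the gel.

Since these possibilities differ in what survives, the test must measure persistence.

1. Vary the enzyme alone. Digest equal aliquots with 0, 5, 10, 25, 50 and 100 µg/ml PK for one hour at 37 °C.
2. Because enzyme activity, buffer and tissue load can move the thresholds, treat established type 1, type 2 and non-CJD samples identically.
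3. Because detection matters, probe parallel blots with 1E4 and 3F4.
4. Assign types only where those controls read 21 kDa, 19 kDa and blank, respectively, normally at 50 µg/ml or more.
5. Call type 2 if 19 kDa persists and appears with 3F4. Call type 1 if it yields to 21 kDa. Suspect a mixture only if both persist.
6. If the signal fades near 25 µg/ml and 3F4 is blank, assign neither. Investigate PK-sensitive PrP^Sc by immunohistochemistry, PRNP sequencing, phosphotungstate enrichment with and without PK, or thermolysin histoblotting, against non-CJD tissue. A five-step 1E4 ladder instead suggests variably protease-sensitive prionopathy.

Evidence for the shift is thin, so watch for it in your own type 1 control. Meanwhile, label the aliquots "type undetermined" and record the band size, antibody and digestion conditions.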